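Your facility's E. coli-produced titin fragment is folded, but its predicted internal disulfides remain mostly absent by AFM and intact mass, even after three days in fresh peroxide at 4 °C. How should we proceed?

We suggest treating a fresh aliquot with peroxide plus copper as a catalyst. Most likely the domains folded in the reducing E. coli cytoplasm and buried their cysteines, which then react very slowly with peroxide alone, especially in the cold. Longer exposure mainly risks oxidizing methionines and irreversibly damaging cysteines.

First, check that the thiols are still available. Desalt a sample, treat it with 10 mM NEM at pH 7 for 30 minutes with and without 6 M guanidine, and measure intact mass. A gain of 125 Da per cysteine only in guanidine confirms burial. Labeling without guanidine suggests accessible cysteines that are poorly placed to pair. Additions of 32 or 48 Da together with missing NEM labeling indicate overoxidation, and that material should be discarded.

If they are buried, remove reductants and EDTA, which binds copper. Incubate overnight with 1 mM CuCl₂ and 0.3% hydrogen peroxide, comparing 4 °C with room temperature. Most domains should oxidize, though some may resist. Then add 20 mM TCEP for 30 to 60 minutes on ice to free any terminal cysteines for AFM attachment. Well-buried disulfides survive this.

Isolate the monomer by size exclusion in 10 mM HEPES, pH 7.2, 150 mM NaCl and 1 mM EDTA, and look for a loss of 2 Da per disulfide, with no labeling of those cysteines under denaturing conditions. Check for added oxygen too, since copper with peroxide can damage side chains. AFM should show shorter contour length increments, matching the number of residues each bond traps. Reduced domains can be stronger, so pull hard and long enough to count them.

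If conversion is low or damage appears, screen 0, 1, 2, 3 and 4 M guanidine at about 0.1 mg/mL fresh protein in 100 mM Tris, pH 8.3, with 1 mM EDTA, 2 mM oxidized glutathione and 1 mM reduced glutathione. Incubate overnight at 25 and 37 °C, then dialyze out the denaturant and free the terminal cysteines as above. For very stable domains, unfold fully in 6 M guanidine and dialyze stepwise into the same redox buffer.

If recovery is poor, the next step is for us to express it again with CyDisCo, in SHuffle or in the periplasm, so that oxidation can accompany folding. Should the bonds still fail to form, revisit the prediction, since neighboring cysteines in titin do not necessarily pair. A domain known to form its disulfide, run alongside, will help distinguish that from a failed treatment.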